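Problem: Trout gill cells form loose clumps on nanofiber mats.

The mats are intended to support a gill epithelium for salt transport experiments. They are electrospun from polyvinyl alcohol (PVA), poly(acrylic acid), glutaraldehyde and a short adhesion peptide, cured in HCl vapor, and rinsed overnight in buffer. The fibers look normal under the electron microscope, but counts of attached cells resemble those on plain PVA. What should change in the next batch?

Change the first liquid the mats touch. Curing stabilizes the fibers but leaves the peptide free to leach into buffer, water or medium, so adding more will not help.

Keep freshly cured mats dry under vacuum, then immerse them directly in 1 M NaOH (corrosive) for 12 hours at room temperature. Only afterward, wash with medium until its pH stays unchanged. No separate coupling is needed.

The peptide must tolerate alkali, and the evidence covers just one formulation. Confirm the benefit by counting gill cells after gentle shaking, using NaOH-treated, peptide-free mats as controls.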